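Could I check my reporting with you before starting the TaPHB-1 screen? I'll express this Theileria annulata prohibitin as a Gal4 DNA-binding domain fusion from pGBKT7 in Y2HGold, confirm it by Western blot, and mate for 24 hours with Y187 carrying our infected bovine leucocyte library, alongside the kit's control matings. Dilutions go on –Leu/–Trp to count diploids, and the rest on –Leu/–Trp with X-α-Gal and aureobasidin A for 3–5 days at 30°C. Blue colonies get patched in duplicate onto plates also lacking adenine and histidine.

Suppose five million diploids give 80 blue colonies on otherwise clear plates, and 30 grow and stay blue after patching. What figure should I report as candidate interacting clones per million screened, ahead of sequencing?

My first thought is whether the bait could switch on the reporters by itself, since I see no test of TaPHB-1 against empty prey vector, and neither the Western blot nor the kit's matings would reveal that. But the supposed result largely answers it. Every diploid carries the bait, so meaningful autoactivation would give thousands of colonies or a blue haze. Eighty colonies from five million, on otherwise clear plates, is about one in 60,000. Some could be rare background events, but I can't reconcile that frequency with a bait that generally activates the reporters.

Next I wonder how many of the 30 survivors owe their growth to the prey alone. Some library inserts activate reporters without the bait, or bind the Gal4 domain, and these can pass adenine and histidine selection too. They could account for a fair share of the hits, which would matter if you were claiming confirmed partners. You are claiming candidates, though, and retesting rescued prey plasmids against the bait and empty pGBKT7 is the normal next stage.

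That leaves the choice of numbers. I would use the 30 that passed all four reporters, counting each pair of duplicate patches once. The denominator is the five million diploids estimated from the –Leu/–Trp plates, scaled to the volume plated on selection, because those are the cells that contained both bait and prey.

So I would report 6 candidate interacting clones per million diploids screened. Alongside that, I would give the 80 primary positives, or 16 per million, of which 30, or 37.5%, passed the higher stringency. Sequencing will then show how many distinct bovine or parasite proteins those clones represent.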